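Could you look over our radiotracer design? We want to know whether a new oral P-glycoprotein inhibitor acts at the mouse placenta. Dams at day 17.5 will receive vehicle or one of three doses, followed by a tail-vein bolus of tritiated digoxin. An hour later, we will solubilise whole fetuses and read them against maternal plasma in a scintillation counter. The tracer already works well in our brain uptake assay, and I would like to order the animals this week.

Fetal counts report on P-glycoprotein (P-gp) only to the extent that the tracer crosses the membrane where the pump sits. In mice, that is the apical membrane of the second, fetal-side syncytial layer. Gap junctions connect the two layers, and digoxin, being narrow and slow to cross membranes, appears to take this route around the pump. Even complete inhibition could leave your dose-response curve nearly flat, however well the brain assay works.

1. Change the tracer to labelled paclitaxel, which is bulky and lipophilic. This matters more than anything else below.

2. Work out your signal. The expected fold rise is R/[1 + a(R − 1)], where R is the steady-state knockout-to-wild-type ratio and a is the fraction of activity left. With R near 7, half inhibition gives a rise of about 75%. Digoxin would give under 20%.

3. Replace the bolus, which reflects transfer rate, with an infusion. Start near 3 µg/h of total paclitaxel subcutaneously for 48 hours, maintain inhibitor exposure, and confirm a plateau.

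4. Collect fetal and maternal plasma on day 17.5. Whole fetuses bring in the effect of their own tissue P-gp.

5. Separate parent drug chromatographically, since the counter also detects labelled metabolites. Aim to quantify 0.2 ng/mL, because control fetal levels will be only a few percent of maternal levels.

6. Measure binding by equilibrium dialysis in every dose group. Multiply each fetal-to-maternal ratio by the fetal unbound fraction divided by the maternal one.

7. Include knockouts if possible, and quantify MDR1A and MDR1B in the labyrinth. An unbound ratio below one can persist without P-gp, so it is not proof of activity.

The junctional route is inferred and has not been tested by blocking the channels. A knockout pilot will show how much range your own tracer offers.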